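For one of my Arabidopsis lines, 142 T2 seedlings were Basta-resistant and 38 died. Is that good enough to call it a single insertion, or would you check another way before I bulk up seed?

Yes, that is good enough to call it a single locus and go ahead. Your counts fit 3:1 (expected 135:45, chi-square 1.45, P about 0.23) and rule out two unlinked active loci, which would give only about 11 dead seedlings.

Segregation cannot exclude tandem copies, which are common, or closely linked or silent insertions, so describe it as single-locus rather than single-copy. If copy number matters, use digital PCR, qPCR against a known single-copy line, or a Southern blot.

Before bulking, grow about 12 resistant T2 plants, harvest them individually and test 50 to 100 T3 seeds from each on Basta. Roughly a third of the families should be fully resistant, and therefore homozygous. Bulk two of those after checking that your transgene is still expressed.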